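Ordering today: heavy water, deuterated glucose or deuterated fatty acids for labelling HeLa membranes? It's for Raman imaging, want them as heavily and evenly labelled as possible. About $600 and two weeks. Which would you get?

Get deuterated fatty acids, ideally palmitate-d31 plus perdeuterated oleate (d33 or d34). They go directly into phospholipids and give a strong C-D band near 2,100 cm⁻¹. HeLa cells tolerate only partial heavy water, and both it and glucose spread label into proteins and other material.

About 100 mg of each is ample. Check oleate's price and stock first, and leave money for fatty-acid-free BSA. If it's too expensive, use labelled palmitate with ordinary oleate and accept less signal.

- Complex the fatty acids to BSA at about 3:1, dissolving palmitate as its sodium salt at 70°C before adding it to BSA at 37°C.
- Start with 25 µM of each, and try 50 µM alongside. Oleate protects against palmitate toxicity and the solid ER patches it can cause.
- Label for three to four days, replacing the medium daily, since several divisions even out the labelling.
- Use delipidated serum if affordable, or reduce ordinary serum to 2 to 5%, to limit unlabelled competition.

Lipid droplets will be the brightest objects, so mask them during analysis and lower the dose if they dominate. Image on quartz or calcium fluoride, live or formaldehyde-fixed, with an unlabelled control, and avoid methanol or detergent, which extract lipids. That leaves your second week for a repeat at the better dose.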